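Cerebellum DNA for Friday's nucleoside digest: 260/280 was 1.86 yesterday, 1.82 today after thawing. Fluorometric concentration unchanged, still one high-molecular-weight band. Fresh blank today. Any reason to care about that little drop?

No, a change from 1.86 to 1.82 is ordinary measurement variation, especially with a fresh blank, and both values are right for clean DNA. The unchanged concentration and intact band agree. Keep it at 4°C until Friday to save another thaw, mix gently before pipetting, and go ahead with the digest.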